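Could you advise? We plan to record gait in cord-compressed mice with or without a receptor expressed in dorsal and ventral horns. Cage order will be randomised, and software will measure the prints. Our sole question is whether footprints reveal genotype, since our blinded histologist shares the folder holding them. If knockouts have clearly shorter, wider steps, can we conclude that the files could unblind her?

Observer bias is the obvious concern, but software measurement deals with it.

Your design resembles those in which a score absorbs an unwanted trait, as when surface charge shifts the height reported by a hovering microscope pipette. That misleads only when the score is taken to represent one particular property. After cord compression, pain probably makes mice guard their paws, so reading gait as strength can put the more capable group last.

Your knockouts may well guard. But you ask only whether their prints are recognisable, and a short stride gives away genotype equally well whether pain or weakness produces it.

So yes. Compare stride length and stance width as planned, with no additional tests, and if they separate the genotypes, move the files out of her reach.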